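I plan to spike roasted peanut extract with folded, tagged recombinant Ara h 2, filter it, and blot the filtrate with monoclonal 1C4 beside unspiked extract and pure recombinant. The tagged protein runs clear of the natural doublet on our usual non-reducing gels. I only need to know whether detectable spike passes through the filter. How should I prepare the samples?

You have one antibody facing two versions of a protein, and a probe that recognises a single feature can be blind to one version. Indeed, 1C4 can miss natural Ara h 2 from roasted peanuts unless it is reduced, even while the recombinant gives a band. Your natural doublet may well be invisible.

That only misleads someone whose conclusion depends on the natural protein. Yours depends on a separate, tagged band, and 1C4 detects folded recombinant with or without reduction. You will reach the same answer whether the doublet appears or not.

Use your usual non-reducing SDS buffer, heat at 95 °C for 10 minutes, and probe with 1C4 at 1:1,000. Score the filtrate for a band level with the pure recombinant and absent from the unspiked extract.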